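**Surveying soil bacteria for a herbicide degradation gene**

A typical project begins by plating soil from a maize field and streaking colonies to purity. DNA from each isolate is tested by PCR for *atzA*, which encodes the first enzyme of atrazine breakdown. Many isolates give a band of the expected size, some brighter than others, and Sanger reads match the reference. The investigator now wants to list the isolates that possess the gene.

That list requires a measurement of how much gene is present per genome. A carrier has roughly one copy or more, but endpoint PCR can give a band from a thousandth or even a millionth of that amount. Sanger sequencing identifies the template without establishing whose it is. Restreaking is no guarantee either, since traces can remain detectable through five single-colony passages.

1. Extract DNA from an early, purified culture of every positive isolate.
2. Using equal DNA inputs, run replicate qPCRs for *atzA* and a single-copy chromosomal gene such as *rpoB*. Include a verified carrier, a noncarrier and an extraction blank.
3. Inspect the melting curves. For each assay, plot Cq against log10 template amount in a dilution series and calculate E = 10^(−1/slope).
4. Calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference, where each ΔCq is the carrier's Cq minus the isolate's. If no carrier is available, use quantified standards to obtain target copies per reference copy.
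5. Plot log R and look for clusters. R near 1 supports carriage, although plasmid copy number can shift it. Report R around 0.001 or below, roughly ten or more cycles late, as a trace signal. For intermediate values, test several individual colonies for mixture or gene loss.
6. Repeat the qPCR over about five passages. Stable carriers hold their level, while traces fluctuate far below it or disappear.
7. Sequence the genomes of representative and ambiguous isolates. Expect recognizable flanking sequence and depth comparable to or above the chromosome's. Search the raw reads too, because assemblies can miss plasmids. With few positives, genome sequencing can replace qPCR.

These boundaries rest on limited evidence from one gene family, so check them against your own genomes. Low abundance also leaves the source open, since extracellular DNA, rare carrier cells and laboratory contamination can all look alike.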